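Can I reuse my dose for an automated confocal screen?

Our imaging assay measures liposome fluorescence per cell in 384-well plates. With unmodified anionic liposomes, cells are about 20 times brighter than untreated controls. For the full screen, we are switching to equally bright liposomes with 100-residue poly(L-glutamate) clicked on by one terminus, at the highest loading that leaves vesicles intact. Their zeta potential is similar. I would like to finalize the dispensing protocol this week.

Image one pilot plate first, with unmodified liposomes at your current dose and the new ones at 1, 3, 10 and 20 times that dose. Keep acquisition settings fixed. Subtract cellular autofluorescence, divide by dose, and take the grafted-to-unmodified ratio, r, where the response is linear.

Copying the old protocol assumes that the coating preserves existing binding. Yet tightly packed poly(L-glutamate) tails can obstruct cell contact without changing the charge much, and a microscope will register that loss too. A provisional r of 0.1 takes your cells from 20 times background to 1 + 0.1 × 19, or about three times background.

Reserve about ten times the lipid, but choose the actual dose from the pilot curve, provided cells stay healthy and wells wash clean. If the curve flattens too early, return to unmodified particles or adsorb the polymer over poly(L-arginine), which can exceed bare association about tenfold.

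Both factors derive from just one ovarian cancer line. Nor does tethering always hinder uptake, since anchored hyaluronan can promote it in CD44-rich liver cancer cells.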